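A band of virus shells drawn from a density gradient can contain host RNA that resists digestion. So can the same position in a tube prepared without virus. Unless that background is measured separately, it is reported as packaged. In general, recovering things together overstates how much one encloses the other.

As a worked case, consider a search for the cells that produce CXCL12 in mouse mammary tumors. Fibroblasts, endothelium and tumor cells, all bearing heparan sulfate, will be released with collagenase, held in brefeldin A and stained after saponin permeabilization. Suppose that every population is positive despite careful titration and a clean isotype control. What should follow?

Each cell, like the band, may bring along material it does not enclose. Captured chemokine would lengthen the list of producers. This occurs among melanoma fibroblasts, but remains a suspicion in mammary tumors. There is no equivalent of the virus-free tube here, so the background must be measured on the cells themselves.

Permeabilized staining includes surface-bound chemokine, which brefeldin A does not clear and isotypes do not detect. Repeat with paired aliquots, adding antibody to one while cold and intact and to the other after permeabilization. Match concentrations and settings, and give each a background control. Total minus surface approximates the internal pool. Measure transcript in each sorted population: mainly surface signal with little transcript suggests capture, whereas internal protein with transcript identifies a producer.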